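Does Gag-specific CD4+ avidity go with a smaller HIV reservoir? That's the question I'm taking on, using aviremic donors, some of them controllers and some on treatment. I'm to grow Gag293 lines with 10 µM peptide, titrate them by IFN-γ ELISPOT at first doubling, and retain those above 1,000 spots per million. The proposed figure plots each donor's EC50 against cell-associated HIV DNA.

That figure could come out flat and still leave the question unanswered. Expecting EC50 to distinguish these donors is a mistake, as both groups sit around 1.5 µM. They part at 50 nM and under, where roughly two in three controller lines respond and treated patients' lines rarely do. I suspect a high-avidity minority, too small to move the midpoint.

So I need a second value per donor, the last dilution that reaches twice background. I'll go from 4 µM down to around 10 pM, adding dilutions if anything is still positive, and use several peptide-free wells to check that backgrounds match across groups.

Controllers also make more spots, and more spots alone push that value down. A correlation with HIV DNA might then only reflect magnitude. I'll therefore subtract background, express every curve as a fraction of its own peak, and compare across all donors.

If the low-dose separation holds, I'll plot reservoir size against both the endpoint and EC50. If it vanishes, I'll use EC50 for avidity and treat magnitude as its own variable.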